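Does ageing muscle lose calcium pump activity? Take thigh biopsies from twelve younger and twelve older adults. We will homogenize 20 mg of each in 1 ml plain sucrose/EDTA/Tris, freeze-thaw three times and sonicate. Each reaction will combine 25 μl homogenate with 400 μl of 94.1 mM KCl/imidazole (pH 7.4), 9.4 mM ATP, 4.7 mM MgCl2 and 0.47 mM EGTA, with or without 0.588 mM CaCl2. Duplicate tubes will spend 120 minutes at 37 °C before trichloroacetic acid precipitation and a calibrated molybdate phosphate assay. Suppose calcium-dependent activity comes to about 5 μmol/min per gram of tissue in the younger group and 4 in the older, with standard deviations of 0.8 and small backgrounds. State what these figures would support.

The main question is whether a single reading at two hours fairly represents a rate, since ATP could run down and products accumulate. Each tube receives about 0.5 mg of tissue and 3.76 μmol of ATP. At 5 μmol/min per gram, it releases 0.30 μmol of phosphate, using only 8% of the ATP; the older samples use about 6%. With small backgrounds, roughly 8 mM ATP remains, which is ample for the pump. ADP and phosphate each reach about 0.6 to 0.7 mM. Any resulting inhibition should be modest and slightly greater in the more active samples, narrowing the age gap.

Enzyme decay at 37 °C could also lower the average rate, but a similar proportional loss in both groups would preserve their ratio. To create the whole difference, the older preparations would need to decay substantially faster, ending with roughly a third less activity than the younger ones after starting equal. Nothing given suggests this, although a short time course would be needed to describe the values as initial rates.

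Calcium accumulating inside sealed vesicles could restrain the pump, as no ionophore is included. However, repeated freeze-thawing and sonication should leave the membranes leaky, and both groups receive the same treatment. This is more likely to affect the absolute values than the comparison.

The figures would therefore support about 20% lower calcium-dependent ATPase activity per gram in the older muscle, most plausibly reflecting SERCA, the dominant calcium pump in this tissue. The difference of 1 μmol/min per gram has a standard error of about 0.33, giving a 95% confidence interval of roughly 0.3 to 1.7 and p near 0.006. This is an age-associated reduction in tissue activity, which could arise from fewer pumps, including through a smaller share of fast fibres, or from less activity per pump.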